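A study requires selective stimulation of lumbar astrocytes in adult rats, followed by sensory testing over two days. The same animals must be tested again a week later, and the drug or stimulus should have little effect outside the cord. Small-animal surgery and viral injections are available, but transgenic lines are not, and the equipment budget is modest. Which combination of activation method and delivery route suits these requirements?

I would use hM3Dq chemogenetics, with AAV injected into the lumbar dorsal horn and low-dose CNO given intrathecally to awake rats. The vector provides cell selectivity, local dosing limits effects elsewhere, and expression lasts well beyond your retest.

1. Use AAV5 or AAV8 carrying GfaABC1D-hM3Dq-mCherry at around 10^12 to 10^13 vg/mL. Pilot two dilutions, since high titers encourage gliosis and neuronal expression.

2. Expose spinal L4 to L5, beneath roughly the T13 and L1 vertebrae. Inject 0.5 to 1 µL at each of two or three sites, about 0.5 mm lateral and 0.3 to 0.5 mm deep, at 100 nL/min. Leave the pipette in for five minutes, then allow three to four weeks for expression.

3. Give water-soluble CNO in 10 to 20 µL of saline through a catheter implanted about a week earlier, then flush. I would pilot about 1, 3 and 10 nmol and keep the lowest effective dose. Let the rats move freely straight away. Touch and movement during roughly the first 15 minutes appear necessary for mechanical hypersensitivity, so dosing under anesthesia can abolish it even if they are awake at testing.

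4. Take two baselines, then test blind at 0.5, 1, 2, 4, 24 and 48 hours. Redose on day two if you need activation on both days. Confirm that thresholds have returned to baseline before the following week's session.

5. Include mCherry-only rats given CNO and hM3Dq rats given vehicle. Check selectivity with SOX9 or GFAP and NeuN staining, and inspect the dorsal root ganglia.

A catheter can itself activate glia, so implant controls too. The alternative is lumbar puncture at L5 to L6, using a tail flick to confirm placement. Even a few minutes of isoflurane for this might blunt the effect, so pilot it against awake dosing. If spinal delivery proves unreliable, intraperitoneal deschloroclozapine at 0.1 mg/kg, given awake, is a simple fallback, at the cost of systemic exposure. Optogenetics is worthwhile only if you need timing within seconds, as it adds hardware, fragile implants and tissue heating.

Before starting, check the catheter or practice the puncture with about 20 µL of 2% lidocaine. Brief hindlimb paralysis confirms a hit, which helps keep missed injections from masquerading as nonresponders later.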